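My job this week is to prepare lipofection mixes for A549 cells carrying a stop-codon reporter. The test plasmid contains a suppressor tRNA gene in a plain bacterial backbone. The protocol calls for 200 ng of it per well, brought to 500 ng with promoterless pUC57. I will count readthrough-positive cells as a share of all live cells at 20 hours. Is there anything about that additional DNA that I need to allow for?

I should add the pUC57 as written. The arrangement to watch for in lipofected A549 cells is a working Pol II marker on the tRNA plasmid itself. That sharply reduces the share of cells with readthrough, even when a CMV marker's count looks healthy at 20 hours. My tRNA plasmid has no such cassette, and the filler expresses no marker. A tRNA-only plasmid keeps its much higher positive fraction with this filler present. I will put 300 ng of pUC57 into each mix and carry on.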